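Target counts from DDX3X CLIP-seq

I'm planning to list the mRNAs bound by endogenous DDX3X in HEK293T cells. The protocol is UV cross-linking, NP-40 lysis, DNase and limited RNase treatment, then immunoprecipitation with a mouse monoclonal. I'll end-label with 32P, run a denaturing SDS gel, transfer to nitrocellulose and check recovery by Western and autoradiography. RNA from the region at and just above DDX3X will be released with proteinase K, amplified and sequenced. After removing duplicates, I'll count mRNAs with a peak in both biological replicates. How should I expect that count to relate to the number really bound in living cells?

We are comparing two different things: mRNAs that DDX3X contacts in cells, and mRNAs that leave enough cross-linked fragments to make a peak twice. Let's see which way the differences push.

We could overcount if RNA sticks to the beads or antibody. Agreement between replicates would not cancel this, because the same abundant RNAs would stick each time. But that RNA must also survive the washes, run at the selected position in a denaturing gel and stay on nitrocellulose, which retains protein and lets most free RNA through. Little should pass all those steps. RNA cross-linked to a co-purifying protein of similar size could pass, and the Western would not exclude it. Still, with a specific antibody and a dominant radioactive signal at DDX3X, it should contribute a minority of peaks. An IgG control and a size-matched input would help flag those.

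Now we look at the losses. UV cross-links only a small fraction of contacts, roughly a few percent at best, and favours certain bases and geometries. We lose more during immunoprecipitation, transfer, ligation and reverse transcription. These losses do not fall evenly on the final list, because an abundant mRNA can lose nearly all its fragments and still make a peak, while a rare one disappears. Brief or dispersed helicase contacts are also easy to miss. Requiring both replicates adds to this: a target detected half the time makes our list only a quarter of the time. For background to win, false targets would have to outnumber all these missed ones, which is unlikely for a broadly binding translation factor.

We should expect an undercount, plausibly a list of thousands of mRNAs, biased towards well-expressed and readily cross-linked transcripts and containing some false positives. We can treat it as a conservative estimate, with absence from the list being weak evidence against binding.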